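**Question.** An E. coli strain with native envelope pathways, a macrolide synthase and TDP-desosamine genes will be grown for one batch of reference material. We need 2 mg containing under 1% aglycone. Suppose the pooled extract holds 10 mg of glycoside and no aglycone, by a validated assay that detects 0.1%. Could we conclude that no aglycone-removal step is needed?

**Model answer.** Host and imported pathways tap one precursor here, and dividing a scarce supply can depress output. Thus surplus oxygenase can slow a lysate reaction, probably by tying up the few partner proteins available. In macrolide producers, full conversion can conceal an unexplained collapse in polyketide output, and deleting rival sugar pathways can raise titre tenfold.

That may well apply to this strain, but it misleads only someone asking how much more the cells could make. This question concerns what an extract contains, and that extract would already hold five times the amount required. Polyketide that was never made cannot contaminate it.

The conclusion is sound. Aglycone would be below 0.1%, comfortably within the specification, so purify the glycoside as usual and omit the extra separation.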